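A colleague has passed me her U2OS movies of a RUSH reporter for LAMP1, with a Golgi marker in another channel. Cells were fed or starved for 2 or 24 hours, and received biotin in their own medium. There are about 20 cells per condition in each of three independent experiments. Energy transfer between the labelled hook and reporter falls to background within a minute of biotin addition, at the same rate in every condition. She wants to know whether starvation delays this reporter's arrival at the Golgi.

I would worry about RUSH timing if starvation might be changing biotin uptake or unhooking, because late release would then pass for slow transport. Extra RUSH cargoes would not resolve that, and a claim about export in general would need a second release mechanism and an untriggered endogenous cargo.

Here, though, the energy transfer signal follows the reporter leaving its hook, and it leaves equally fast in all three conditions. Her question also concerns only this reporter. The ordinary analysis will answer it, so I'll work with the movies I have.

1. I'll outline the Golgi in each frame from the marker channel, including the scattered fragments that starvation can produce.

2. I'll measure reporter intensity G inside that outline at roughly one-minute intervals, from biotin addition until the signal peaks.

3. For each cell, I'll calculate (G − Gbaseline)/(Gmax − Gbaseline), using the starting intensity as the baseline and the peak as the maximum.

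4. I'll fit that curve to 1 − exp(−kt) and take ln(2)/k as the half-time. If the residuals show that a lag is needed, I'll include one and report it too, since it contributes to arrival time.

5. I'll summarise the cells within each experiment, then calculate starved-to-fed ratios with confidence intervals across the three experiments. The 2-hour and 24-hour groups will stay separate, because an early effect need not persist.

A half-time ratio clearly above one will mean that starvation slows this LAMP1 reporter's passage from ER to Golgi at that duration. If the interval spans one, I'll say how large a delay remains compatible with the data. Either way, I'll word the conclusion for this cargo and put the unhooking traces beside the arrival curves.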